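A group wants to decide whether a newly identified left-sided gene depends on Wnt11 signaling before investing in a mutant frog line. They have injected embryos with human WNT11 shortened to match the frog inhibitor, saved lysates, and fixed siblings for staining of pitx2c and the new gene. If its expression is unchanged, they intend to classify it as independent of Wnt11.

Declaring independence could mistake weak inhibition for no requirement. Roughly, response equals pathway dependence times inhibition achieved, and inhibition depends on protein abundance and activity per molecule. Alignment guarantees neither, even with the conserved cysteine retained: trimming 12 more residues strengthens human WNT11 but weakens frog Wnt11b.

Inhibition must therefore be established separately. Since few endpoints are characterized, compare 271, 283 and a neighbor at equal doses against full-length ligand. Select for high loading-normalized abundance and increased absent pitx2c, since bilateral expression suggests overactivation. Then test the new gene.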